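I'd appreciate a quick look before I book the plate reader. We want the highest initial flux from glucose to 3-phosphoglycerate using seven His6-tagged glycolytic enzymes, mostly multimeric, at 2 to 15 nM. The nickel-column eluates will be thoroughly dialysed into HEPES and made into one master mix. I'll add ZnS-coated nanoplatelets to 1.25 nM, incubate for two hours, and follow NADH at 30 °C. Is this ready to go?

Leftover imidazole competing with the tags is the usual concern, but your dialysis takes care of it. What catches my attention is that a single pipetting step builds the whole structure. Where components attach almost on contact and then hold on, the finished arrangement probably reflects who was present at each moment.

With your master mix, all seven enzymes compete for platelets together, so consecutive ones have no special reason to lie close. You may well see a gain over free enzymes and take it for the maximum, while leaving some flux unclaimed.

For this cascade, adding the enzymes in pathway order can give higher flux than premixing, and reversing the order can give lower. The structural explanation is unconfirmed and other labs have had mixed results, so make your first run a comparison.

Keep the seven stocks separate. Put the platelets in buffer, add the glucose-phosphorylating enzyme, mix gently and wait 10 minutes, then continue down the pathway in the same way. Alongside, try adding a seventh of the platelets before each enzyme, leaving 10 minutes between additions. That can help further on quantum dots but is unproven on platelets. Include your master mix and a platelet-free control, all in triplicate at identical enzyme concentrations. Give everything the same final two hours, assay without shaking, and adopt the fastest.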